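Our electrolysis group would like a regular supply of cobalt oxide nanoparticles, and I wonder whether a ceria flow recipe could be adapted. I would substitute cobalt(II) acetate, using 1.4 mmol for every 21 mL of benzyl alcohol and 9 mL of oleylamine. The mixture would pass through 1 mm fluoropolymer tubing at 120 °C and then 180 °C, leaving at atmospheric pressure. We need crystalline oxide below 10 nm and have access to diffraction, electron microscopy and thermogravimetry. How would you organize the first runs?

Use them to decide whether you need a second stream of water. Cerium acetate in those solvents clogs the hot tube as it forms ceria, and co-fed water prevents this even while boiling. If cobalt behaves similarly, your single stream would stall, but the result for cerium does not settle that.

1. Confirm on a small scale, in a vented and shielded vessel, that your chemistry still gives the desired oxide with water present. Add the water before heating.
2. Set up 3 m of tubing at each hot temperature and 3 m for cooling. Anchor the outlet in a vented receiver behind a shield in a fume hood, and keep cobalt powders contained.
3. If water is tolerated, pump 30 mL of precursor at 2 mL/min, meeting water at 1.5 mL/min in an unheated T-fitting.
4. Pump another 30 mL alone at 3.5 mL/min, so that total feed rate and precursor volume match. Start each run with fresh tubing.
5. Watch for faltering outflow and material on the walls, and stop the pump if the line blocks.
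6. Wash and dry both products. Compare crystal structure by diffraction, size by microscopy, and yield after a thermogravimetric correction for residues.

If the precursor alone flows freely and meets your specification, leave the water out. If only the water run does so, keep it. Should both block, the first things to try are a weaker feed or a wider bore.

*"Do people actually understand why water keeps the ceria line open?"*

Only in part. Water breaks the mixture into droplets, and that might be the whole explanation. Steam might also help by adding pressure between the droplets. You can choose a process from the flow and the product without resolving this, so begin with the water tolerance test and, if it passes, do the paired runs.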